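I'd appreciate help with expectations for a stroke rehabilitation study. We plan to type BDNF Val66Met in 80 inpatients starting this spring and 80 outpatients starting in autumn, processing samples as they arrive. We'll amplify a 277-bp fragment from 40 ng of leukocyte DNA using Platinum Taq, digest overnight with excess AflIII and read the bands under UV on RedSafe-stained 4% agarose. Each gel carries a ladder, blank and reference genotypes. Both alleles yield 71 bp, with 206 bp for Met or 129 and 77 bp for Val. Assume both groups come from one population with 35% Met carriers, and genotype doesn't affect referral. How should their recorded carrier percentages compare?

Genotype is fixed, and you have specified one source population with no effect on referral, so a systematic difference would have to come from the assay. Because the groups are processed in different seasons, it is reasonable to ask whether amplification, digestion or band reading could drift between them.

To shift the percentages, that drift would have to turn one genotype into another without anyone noticing. The most plausible route is incomplete digestion, which could leave a 206-bp band in a Val/Val sample and mimic a carrier. Overnight incubation with excess enzyme makes that unlikely, and the shared cut that releases 71 bp provides an internal check, since poor digestion would also leave uncut 277-bp product. Reference genotypes on every gel would expose a bad run, while weak amplification gives a faint lane that you simply repeat. Reading calls for little judgement because 206 and 129 bp separate widely on 4% agarose, and you need not resolve 77 from 71 bp.

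That leaves ordinary sampling variation. With 80 people, each percentage has a standard error of roughly 5 points, and their difference has one of about 7.5 points. Gaps of 5 to 10 points would be unremarkable, and about 95% of such comparisons would fall within 15 points.

Both groups should therefore record about 35% Met carriers, or roughly 28 of 80 each, with no systematic difference between inpatients and outpatients.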